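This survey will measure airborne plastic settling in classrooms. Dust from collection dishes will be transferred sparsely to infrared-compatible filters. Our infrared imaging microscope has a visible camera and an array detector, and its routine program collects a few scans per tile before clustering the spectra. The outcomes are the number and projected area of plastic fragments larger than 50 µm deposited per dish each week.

Both outcomes will be calculated from visible images, after checking automated outlines against manual tracings. Each particle will receive one longer infrared measurement near its centre, and only those matching library plastics will contribute their count and optical area.

As in Raman mapping, infrared spectra weaken at particle margins. Clustering rapid scans can therefore discard rims and whole fragments, lowering number and particularly area. Because evidence across instruments is mixed, we will overlay routine maps on several photographs and calculate the fraction of confirmed particles and area that they recover.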